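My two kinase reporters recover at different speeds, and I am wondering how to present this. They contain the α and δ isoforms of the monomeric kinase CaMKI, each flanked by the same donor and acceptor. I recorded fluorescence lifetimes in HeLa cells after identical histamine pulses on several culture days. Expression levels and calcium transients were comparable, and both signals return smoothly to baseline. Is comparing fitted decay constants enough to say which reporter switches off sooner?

Fitting an exponential is the usual first choice, and it is right here. Fit each cell's recovery to y(t) = b + A exp(−t/τ), check the residuals, and compare τ with culture day as the replicate.

Extra assembly checks matter for CaMKII, whose prolonged activity requires phosphorylation between neighbouring subunits. There, tags harmless to one isoform can disturb another's holoenzyme, as seems to happen in Green Camuiβ. Your CaMKI reporters function as single subunits, so that mechanism is absent. Report the difference in τ with its confidence interval.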